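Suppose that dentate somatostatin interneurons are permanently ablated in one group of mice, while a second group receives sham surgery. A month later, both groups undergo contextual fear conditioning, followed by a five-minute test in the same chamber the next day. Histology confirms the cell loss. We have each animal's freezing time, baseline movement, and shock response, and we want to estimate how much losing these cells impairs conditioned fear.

Begin with what produces freezing. As a rough model, write F = B + M × R, where B is baseline freezing, M is the contribution of a fully retrieved memory, and R is the fraction retrieved.

R depends partly on how well the circuit's state at testing matches its state during learning. If somatostatin cells are temporarily silenced during shocks and active at testing, R may be small even when M is large. Low freezing then cannot establish failed formation. One would restore the silencing in off-on-off tests, in counterbalanced novel and training contexts, and look for a reversible rise. Evidence for such recovery is mixed across laboratories, so anyone using temporary silencing should check it directly.

Here the ablation is permanent. The cells are equally absent during learning and testing, so the ordinary test already reproduces the training state. There is nothing to reinstate, and the usual analysis follows.

1. Calculate F = 100 × seconds frozen / 300 for each mouse, scoring blind to surgery.

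2. Estimate B from that mouse's percent freezing before the first shock. Subtracting gives F − B = M × R, the learned freezing it expresses.

3. Average F − B within each group, and calculate the deficit as D = sham mean − ablated mean.

4. Obtain the standard error as √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of mice. Use this to construct a Welch confidence interval.

5. Compare baseline movement and shock responses, since hyperactivity or reduced shock sensitivity could also lower freezing.

If those checks agree between groups, a reliably positive D indicates impaired contextual fear. Because D measures a change in the product M × R, it carries the usual limit of a permanent lesion: it does not identify which stage of memory suffered.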